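A subunit of the enzyme GAPDH can be almost perfectly folded and do nothing, because it needs partners. A chaperone that repeatedly binds it keeps those partners apart for a while. Measure activity straight away, and you conclude that folding failed, when much of the activity is simply still to come.

Stimulate horse blood in a light-producing assay, and the glow from its neutrophils builds for nearly an hour. Several other mammals peak within fifteen minutes; nobody knows why they differ. Use their recording window and you shortchange the horse. The chemistry is unrelated, but in each case we confuse how soon with how much.

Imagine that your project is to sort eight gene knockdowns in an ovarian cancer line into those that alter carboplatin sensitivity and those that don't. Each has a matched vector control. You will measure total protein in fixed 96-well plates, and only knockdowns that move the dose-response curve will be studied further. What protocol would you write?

You are going to discard candidates on a snapshot, and a snapshot cannot distinguish a small response from one that has barely begun. Killing is your rising curve. Carboplatin-injured cells probably arrest well before they disappear, so early on, a sensitive control may hold as much protein as a resistant knockdown. You could throw away your best gene.

Curves that are indistinguishable at 72 hours can lie more than tenfold apart at 120. That is known from just one line, but neither precise replicates nor a shift with another drug would clear yours. Write both exposures into the protocol, with three independent experiments and extra low doses. Unlike a cuvette, a fixed plate cannot be followed onward, so prepare separate plates, seeded sparsely enough to grow for five days. Normalize each line to its own untreated wells, and discard nothing until you have the later IC50 ratio.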